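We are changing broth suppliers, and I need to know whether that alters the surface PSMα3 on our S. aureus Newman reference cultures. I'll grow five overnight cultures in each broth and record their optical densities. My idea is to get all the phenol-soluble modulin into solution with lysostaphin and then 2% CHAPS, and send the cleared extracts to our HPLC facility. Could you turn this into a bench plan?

The main change is to keep the cells intact. Your digestion will not put all the PSMα3 into the cleared extract. With overnight Newman, it recovers less than washing alone, and you shouldn't assume the shortfall will be equal in both broths. Binding to released cell components could explain it, as could protease activity, but neither has been established.

First, record each optical density and centrifuge 5 ml of each culture for 20 minutes at 2,300g. Set aside a duplicate pellet from each broth for a gel control.

Next, take up each assay pellet in 300 µl of 6 M guanidine hydrochloride. If the facility prefers 2% CHAPS, that works too, but use one solvent throughout. Neither water nor 5 M sodium chloride is a substitute. Vortex for 10 minutes, centrifuge for 5 minutes at 20,400g, and transfer the liquid without disturbing the cells. Treat these as serviceable settings that may not be optimal.

Have the facility prepare the samples for reversed-phase HPLC and calibrate with a PSMα3 standard. Divide the amount in each whole extract by the culture's optical density times the 5 ml harvested, so that growth differences don't pass for differences per cell.

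Then digest and clear the spare pellets. Lysate is exactly what you want for showing how broken cells look on SDS-PAGE. Precipitate a portion of each wash with 10% trichloroacetic acid to get rid of guanidine, which distorts gels, and load equal cell equivalents beside the lysates. If the washes have fewer bands, extensive breakage is unlikely, although the gel cannot rule out small peptides leaking.

Finally, compare the five normalised wash values from one broth with the five from the other. Describe them as extractable surface PSMα3, since removal may be incomplete, and judge the new supplier on those values.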